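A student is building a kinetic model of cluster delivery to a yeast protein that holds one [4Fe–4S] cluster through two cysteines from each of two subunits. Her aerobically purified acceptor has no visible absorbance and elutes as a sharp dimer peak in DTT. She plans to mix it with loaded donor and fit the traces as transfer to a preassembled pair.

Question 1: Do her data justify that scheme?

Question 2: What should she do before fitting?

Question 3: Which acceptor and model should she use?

Answer 1: Cluster-free protein can still contain metal. Colorless zinc could bridge those cysteines despite DTT, so her scheme is unproven and her rates might reflect metal displacement.

Answer 2: She should chelate overnight at room temperature (100 mM dipicolinic acid, 25 mM MOPS, pH 7.0), then compare treated, untreated and folded cysteine-to-alanine proteins by gel filtration. Next, she should remove the chelator and restore the cluster anaerobically.

Answer 3: If stripping and mutation give monomers, and cluster dimerizes only the wild type, she should use stripped monomer and model dimerization upon loading.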